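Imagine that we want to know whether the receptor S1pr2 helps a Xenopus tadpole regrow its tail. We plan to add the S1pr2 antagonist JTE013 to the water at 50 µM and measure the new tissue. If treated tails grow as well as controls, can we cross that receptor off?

We cannot, because we haven't shown that we blocked it. In zebrafish embryos bathed at 50–100 µM, antagonists of this receptor family can stray from their mammalian labels, and limited evidence says JTE013 can fail against S1pr2. For frogs, that is a possibility to check. Give control and verified knockout tadpoles vehicle and several doses from 1 to 100 µM. If only the knockout impairs regrowth, try fresh drug or injection, then a different antagonist. Keep S1pr2 on your list until you have the genetic answer.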